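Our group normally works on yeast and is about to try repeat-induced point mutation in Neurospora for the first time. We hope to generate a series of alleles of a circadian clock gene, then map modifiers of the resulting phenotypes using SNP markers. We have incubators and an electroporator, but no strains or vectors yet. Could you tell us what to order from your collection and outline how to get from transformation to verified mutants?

I can't supply strains, but the Fungal Genetics Stock Center can. Ask for Oak Ridge wild types FGSC 2489 (mat A) and 4200 (mat a), Mauriceville 2225 (mat A) for SNP mapping, ras-1[bd] in both mating types for clear circadian banding, a his-3 ras-1[bd] recipient and the his-3 targeting vector pBM61. You will also need Vogel's medium, synthetic crossing medium, sorbose and race tubes. Build the duplication in an Oak Ridge background and keep Mauriceville for mapping, since it is largely RIP-deficient and a duplication it carried would probably gain few mutations.

Clone 1 to 2 kb of your gene into pBM61 and linearize it. Electroporate conidia washed in cold 1 M sorbitol (2 mm cuvette, 1.5 kV, 25 µF, 600 ohms) and select on sorbose minimal plates. Conidia are multinucleate, so streak three times and confirm integration by PCR.

Cross to the opposite mating type at 25 °C. Collect spores at three to four weeks, since later ones show more RIP, age them a week and heat shock at 60 °C for 30 minutes. Screen about 100 progeny on race tubes and sequence the native locus using primers outside the duplication. RIP often gives nulls, so keep lightly mutated alleles too.

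Backcross to remove the extra copy, and verify by cosegregation and complementation. For mapping, cross a mat a mutant to Mauriceville and compare progeny carrying both your allele and ras-1[bd], which would otherwise appear as a modifier.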